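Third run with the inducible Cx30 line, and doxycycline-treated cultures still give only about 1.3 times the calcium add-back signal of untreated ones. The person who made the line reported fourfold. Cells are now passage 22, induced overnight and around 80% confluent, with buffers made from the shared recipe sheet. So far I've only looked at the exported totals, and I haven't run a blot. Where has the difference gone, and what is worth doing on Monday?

I suspect weaker induction, since inducible lines often silence with passage. Alternatively, leaky expression or store-operated calcium entry could be raising your untreated signal.

Look at the raw traces first. A small induced response suggests silencing or old doxycycline, while a large untreated response suggests leak or background entry. If the peaks differ well but the totals don't, subtract the baseline and try integrating only the first minute or so. If these are keratinocytes, also look for a broad wave at two to three minutes, which can supply most of the area and vanish when starting calcium is too low.

On Monday, thaw an early vial and induce your current cells with fresh doxycycline, typically 1 µg/mL, for 24 and 48 hours. Blot for Cx30 alongside untreated cells. Weak expression means changing to the early stock under selection, and Cx30 without doxycycline calls for tetracycline-free serum. If induction looks clean, compare buffers and analysis with the line's maker, especially EGTA, magnesium and time in low calcium. If their traces have a wave that yours lack, try starting in 60 µM calcium.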